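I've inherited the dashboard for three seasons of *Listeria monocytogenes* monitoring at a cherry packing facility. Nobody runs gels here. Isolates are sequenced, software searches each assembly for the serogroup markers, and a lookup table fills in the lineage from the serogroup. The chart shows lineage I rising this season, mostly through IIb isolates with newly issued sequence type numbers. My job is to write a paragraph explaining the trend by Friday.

Before explaining a rise, I need to know that these isolates are lineage I. The lookup table makes the column look like a genomic result, but it uses no more information than the bench PCR. Its IIb call depends on ORF2819, and that gene also occurs in some lineage III strains. Deeper sequencing would just find the same gene again. Since lineage III can be plentiful in fruit packing facilities, the new types could be lineage III plotted in the wrong color.

I'll change their display to "in silico PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" today. Established types can simply take their documented lineages.

Then I'll pull the seven-gene profiles of the new types. Where six alleles match a member of an established clonal complex, I can put the isolate in that complex and normally use its lineage. Whatever differs from all known types at two or more loci goes on to phylogenetic placement.

That placement is the real work, and I already have the genomes for it. I'll run core-genome MLST on those isolates together with references for lineages I through IV, then make a neighbor-joining tree from the allele differences. All four must be represented, because I can't recognize a lineage III cluster with only I and II for comparison. An isolate that sits clearly with one reference group gets that lineage. An ambiguous one stays unconfirmed while I check its assembly.

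Last, I'll compare the tree with the marker calls. The tree decides any conflict, and IIb remains on record as a marker pattern, with no serotype implied.

I can't predict how many entries will change. Little is known about how often this happens, and IIb is still usually lineage I, so the trend may survive. I'll redraw the chart before writing the paragraph.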